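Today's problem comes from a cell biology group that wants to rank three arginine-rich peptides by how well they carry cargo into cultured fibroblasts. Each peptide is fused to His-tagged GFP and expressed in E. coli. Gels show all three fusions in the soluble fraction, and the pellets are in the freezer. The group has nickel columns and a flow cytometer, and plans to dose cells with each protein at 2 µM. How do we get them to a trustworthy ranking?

Give each crude lysate a night in 0.2% N-lauroylsarcosine, or sarkosyl, before you centrifuge it. Add one volume of 2% stock to nine of lysate and mix gently for 15–18 hours at room temperature. Then spin, filter, load and wash, and elute with an imidazole gradient into buffer that also contains 0.2% sarkosyl.

Why wait? Cationic fusions can be perfectly soluble and still run through nickel resin, perhaps because the tag is masked. Load straight away, and your eluate may be mostly host protein. Your 2 µM then means a different dose for each construct, and your ranking partly reflects purity. This mild treatment can greatly improve capture while leaving GFP folded.

The evidence covers few proteins, so keep an untreated portion and compare the flow-throughs and washes by Western blot. Look for clipping too.

Before anything touches cells, dialyze out the detergent and check aggregation by light scattering. Correct each concentration for purity, and measure fluorescence per mole, since the cytometer will read a dimmer protein as poorer uptake.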